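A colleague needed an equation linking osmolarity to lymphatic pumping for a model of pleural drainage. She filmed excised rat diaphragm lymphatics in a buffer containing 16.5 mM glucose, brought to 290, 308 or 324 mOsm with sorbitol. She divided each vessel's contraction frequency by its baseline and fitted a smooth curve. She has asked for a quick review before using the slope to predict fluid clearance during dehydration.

Sorbitol itself slows these vessels, by about a fifth when it replaces 16.5 mM glucose at unchanged osmolarity. Her slope therefore mixes sorbitol dose with osmolarity, and dividing by baseline cannot separate them. The model needs new recordings. She should first compare her glucose level with 5 mM, since high glucose can suppress pumping. If 16.5 mM passes, she should keep it and add 1, 16.5 or 33 mM mannitol. Frequency holds reliably for only about 20 minutes in mannitol, baseline included, so equilibration belongs in non-suppressive, glucose-only buffer.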